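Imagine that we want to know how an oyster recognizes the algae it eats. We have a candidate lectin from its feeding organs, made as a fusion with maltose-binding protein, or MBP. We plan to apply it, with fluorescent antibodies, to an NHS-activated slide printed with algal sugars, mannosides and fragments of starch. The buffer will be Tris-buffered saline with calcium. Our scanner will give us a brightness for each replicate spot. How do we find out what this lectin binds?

Start by counting the sugar-binding proteins in the tube. There are two, because MBP binds malto- and isomalto-oligosaccharides, and the scanner cannot tell you which half of the fusion is holding on.

Most of you would add maltose. But on epoxy slides, with antibody-precomplexed fusions in PBS, 10 mM maltose leaves some tag signal on maltotriose and longer maltodextrins. You would believe the tag was dealt with and announce a starch receptor. Switch to maltotriose, keep competitor in the washes, and the visible tag signal goes, probably because MBP binds maltotriose about six times more tightly. Our surface and buffer are different, and we make the same switch as a simple precaution.

First, put 10 mM maltotriose in the binding buffer. This is the step that matters most. Keep the calcium, add 0.1% BSA, and let the fusion sit with its antibodies in that mixture for 15 minutes on ice. Then apply it to the slide.

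Second, wash with competitor present. Nobody has settled the best recipe, but 1 mM maltotriose is one option.

Third, run MBP by itself on two arrays, one with maltotriose and one without. Match the molarity of the fusion and use the same detection. The starch fragments should shine without competitor and go dark with it. If some stay bright, exclude them or move to another tag.

Fourth, make your calls. The lectin gets credit for a glycan only when every replicate is positive and the blocked tag control is negative.

Finally, an animal that eats algae might really recognize glucose or α-glucans, and our competitor could hide that. So probe once more with MBP-free lectin and no competitor. If the starch fragments light up, add them to the profile. If they stay dark, leave them off.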